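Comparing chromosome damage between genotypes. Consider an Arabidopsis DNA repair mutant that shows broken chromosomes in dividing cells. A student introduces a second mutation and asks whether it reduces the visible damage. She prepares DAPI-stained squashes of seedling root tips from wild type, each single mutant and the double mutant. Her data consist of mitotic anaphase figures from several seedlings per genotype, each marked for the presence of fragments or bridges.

A broken chromatid can appear continuous while it remains attached to its sister. This is why apparently intact univalents in meiosis I cannot establish repair, and why meiotic rescue is judged at anaphase II. In mitotic anaphase, however, the sisters have already separated, so the student's figures can be read directly. She should divide abnormal anaphases by all anaphases scored for each seedling and compare genotypes with seedlings as replicates. A lower fraction in the double than in the original mutant supports reduced visible damage in root cells.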